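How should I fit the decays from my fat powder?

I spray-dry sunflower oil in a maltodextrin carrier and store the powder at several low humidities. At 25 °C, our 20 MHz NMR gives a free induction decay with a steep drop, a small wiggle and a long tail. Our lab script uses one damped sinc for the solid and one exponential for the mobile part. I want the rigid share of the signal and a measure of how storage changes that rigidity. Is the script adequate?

Decays like yours arise because protons fixed in a solid feel their neighbours' magnetic fields and lose coherence within tens of microseconds. In a liquid, motion averages those fields away and the signal lasts much longer. The wiggle is normal for a glassy carbohydrate.

One function per phase becomes unreliable when you divide crystalline fat into α and β/β′. Those signals overlap, and an α Gaussian can take up whatever the β/β′ function fails to describe. Sunflower oil, however, is liquid at 25 °C. Your solid is the carrier, and there are no fat crystals to confuse, so go ahead with your script.

1. Seal the powder in tubes, fill them to the same height within the coil and equilibrate them at 25 °C.
2. Set the recycle delay to at least five times the longest T₁.
3. Record about 100 µs of decay. Discard points within the dead time, but keep the time axis referenced to the pulse.
4. Fit I(t) = S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), keeping all parameters positive. The tail is nearly flat over this interval, so do not interpret TL.
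5. Inspect the residuals, especially around the wiggle, and check that different starting values lead to the same solution.
6. Calculate the rigid share as S/(S + L).
7. Calculate the second moment as M₂ = 1/T² + A²/3. With T in µs and A in rad/µs, it comes out in µs⁻². A lower value means weaker average dipolar coupling, usually from greater motion or wider proton spacing.
8. Repeat with separately filled tubes at each humidity, and report the mean and spread.

Describe the rigid share as a fraction of proton signal, since oil and maltodextrin contain different amounts of hydrogen per gram. Also measure each powder's moisture content, because absorbed water can contribute to the mobile term and loosen the carrier.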